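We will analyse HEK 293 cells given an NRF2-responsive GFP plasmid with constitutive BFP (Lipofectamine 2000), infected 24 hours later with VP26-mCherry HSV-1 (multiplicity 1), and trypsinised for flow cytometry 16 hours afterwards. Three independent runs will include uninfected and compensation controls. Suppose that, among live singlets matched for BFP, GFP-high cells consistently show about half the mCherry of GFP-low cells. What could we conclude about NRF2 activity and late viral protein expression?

Imagine that we report an inverse relationship and it later proves misleading. What could our uninfected and compensation controls have missed?

We might first suspect the transfection, since lipid and plasmid DNA can stress cells and alter infection. But both populations went through it in the same dish, and matching BFP approximately matches plasmid load. HEK 293 cells also have weak DNA-triggered interferon responses. To explain a twofold gap, transfection would need to affect equally loaded cells very differently, so it is more likely to shift infection overall than to create our pattern.

Next, could the virus be lowering GFP? HSV-1 degrades host messenger RNA and suppresses host transcription, which uninfected controls cannot show. However, BFP is exposed to that shutoff too, and both proteins are stable and had 24 hours to accumulate beforehand. Matching BFP should therefore absorb much of a general shutoff effect. It is less protective if most GFP is induced after infection, or if the virus acts specifically on NRF2. That limits what we can say about causal direction, and comparing GFP at matched BFP in infected and uninfected cultures will help us size it.

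Finally, a multiplicity of 1 leaves roughly 37% of cells initially uninfected. Half the mCherry could mean fewer infected cells, slower progression or less protein per infected cell. We can examine the positive fraction and its intensity separately, but each outcome would preserve the association.

We can conclude that, among comparably transfected cells, higher NRF2 reporter activity goes with about half as much of the late protein VP26 at 16 hours. That is consistent with NRF2 activity marking a less permissive state. To show that NRF2 itself restricts the virus, we would activate or deplete it before infection and measure late protein and viral yield.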